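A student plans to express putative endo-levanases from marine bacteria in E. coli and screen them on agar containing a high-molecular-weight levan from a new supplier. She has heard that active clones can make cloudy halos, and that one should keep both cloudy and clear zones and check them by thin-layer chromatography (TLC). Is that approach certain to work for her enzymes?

It is the best starting point, but it needs checking in her system, as the reasoning behind it shows.

An endo-levanase cuts within levan chains, leaving oligosaccharides near the spot. With BT1760 on roughly 5 MDa levan, BL21(DE3) cells expressing it without its signal peptide can give a turbid halo, whereas concentrated purified enzyme gives a clear centre ringed by turbidity. Probably partial digestion clouds the gel and further digestion clears it. Since either appearance can accompany activity, selecting only clearing can lose active clones. The assumed step is that her enzymes and levan will behave similarly.

To test that step, she should prepare LB agar with antibiotic and, if needed, 0.5 mM IPTG, both with and without 5 g/L dialysed levan. She should spot 5 µL of overnight expressing and empty-vector cultures, along with buffer, heat-inactivated enzyme and enzyme dilutions starting from about 20 µg in 5 µL. The plates stay at room temperature, with turbid and clear zones logged separately after one night and through two days.

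Because products are the direct evidence, she then melts plugs from each zone, its border, distant agar and the controls at 100°C. She applies 0.5 µL of each to silica next to levan, fructose, sucrose, 1-kestose and nystose. The plate is developed twice in a fume hood in chloroform, methanol and water (90:65:15 by volume), dipped in water-saturated butanol with 3% urea and 1 M phosphoric acid, and heated for 10 minutes at 120°C.

Uncut levan does not migrate, so a ladder absent from distant and control agar indicates internal cutting. Fructose alone points to exo-cleavage, though extended endo-digestion also yields it.

She should use turbidity to shortlist clones for TLC if it requires both levan and active enzyme and coincides with oligosaccharides. Otherwise, she should screen directly by TLC or reducing-sugar assay.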